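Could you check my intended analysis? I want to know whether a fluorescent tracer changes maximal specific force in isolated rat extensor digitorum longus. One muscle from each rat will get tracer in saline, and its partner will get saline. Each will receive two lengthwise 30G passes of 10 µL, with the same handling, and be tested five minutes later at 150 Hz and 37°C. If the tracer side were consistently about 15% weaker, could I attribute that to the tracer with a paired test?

Go ahead with the paired test, and read a clear difference as an effect of the tracer.

Injection misleads people when they compare injected muscles with uninjected ones. In this preparation, two lengthwise 30G passes lower maximal specific force by roughly 30% on their own, which can make an innocent compound look damaging. Your reference muscles get the same passes, volume, handling and wait. Both sides pay that cost, so it cannot account for a gap between them, and there is nothing to subtract from your 15%.

Randomize which side receives the tracer, and alternate which you dissect first. Divide each muscle's peak tetanic force by its cross-sectional area, then subtract the saline value from the tracer value for each rat. Run a paired t test and report the mean difference with its 95% confidence interval, along with both group means.

If the tracer side is about 15% weaker and the interval excludes zero, conclude that this dose of tracer reduces force relative to saline.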